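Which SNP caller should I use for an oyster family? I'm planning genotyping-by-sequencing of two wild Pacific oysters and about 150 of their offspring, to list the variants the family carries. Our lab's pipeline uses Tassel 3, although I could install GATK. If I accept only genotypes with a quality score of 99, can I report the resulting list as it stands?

No, check it first. In a cassava F1, Tassel 3 at that cutoff can give roughly 30-fold more false SNPs than GATK 3.4 at 20, with different aligners upstream. The surplus falls at apparently monomorphic sites, so segregating markers look fine. Oysters need their own comparison.

1. Run both callers on the same reads. Exclude unrelated animals, repeats and fixed non-reference sites.
2. After quality filtering, require calls in about 80% of animals. Apply no minor allele frequency (MAF) cutoff.
3. Group sites by the heterozygous fraction of called animals (Ho), and tally errors.

| Sites | Errors |
|---|---|
| Ho <0.2 | Calls with the minor allele |
| Ho 0.2–0.8, MAF ≤0.37 | Minor-allele homozygotes |
| Ho 0.2–0.8, MAF >0.37 | Homozygous parents |
| Ho >0.8 | Homozygous offspring |

Compare at quality cutoffs that give equal numbers of calls in the middle two rows. The tallies catch only Mendelian violations and haven't been validated by independent genotyping. If Tassel has several times more first-row SNPs, drop those sites or switch callers and recount. If both have many, drop them. If both have few relative to segregating SNPs, choose on the other rows.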